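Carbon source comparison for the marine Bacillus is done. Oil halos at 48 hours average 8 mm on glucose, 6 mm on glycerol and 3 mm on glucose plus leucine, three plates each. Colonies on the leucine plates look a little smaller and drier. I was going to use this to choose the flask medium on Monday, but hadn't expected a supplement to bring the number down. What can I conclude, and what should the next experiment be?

Glucose is a reasonable choice for Monday. Leucine reduced the halo, but smaller, drier colonies mean that could reflect less growth or spreading rather than less production per cell. Leucine can also alter Bacillus lipopeptide variants or repress synthesis through CodY. Three plates may not separate 8 mm from 6 mm, so keep glycerol in contention.

1. Run all three media in triplicate flasks, matching salinity, starting pH and inoculum (OD600 about 0.05).

2. Measure growth, pH and oil spreading by serially diluted supernatant at 24, 48 and 72 hours, with medium blanks.

3. Choose the highest activity per mL. If leucine lowers activity and biomass proportionally, it is mainly a growth effect, which adding isoleucine and valine may relieve. If activity per OD falls, LC-MS can distinguish less product from different variants.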